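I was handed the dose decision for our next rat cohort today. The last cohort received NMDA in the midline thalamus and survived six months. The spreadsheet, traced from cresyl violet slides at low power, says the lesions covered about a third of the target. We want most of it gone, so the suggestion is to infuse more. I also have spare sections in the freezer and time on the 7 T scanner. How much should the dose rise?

Perhaps it shouldn't. Glia take up cresyl violet too, so such tracing catches about half the damage, and less this late. I'll stain the spares for NeuN and multiply summed neuron-free areas by section interval before changing anything.

For new rats, I'll run T2 scans at one hour, when the bright patch is clear and biggest. A nearly blank, vehicle-like scan suggests failure. Patches overstate damage around fivefold, so they can't measure coverage.

Reports from other labs vary, so I'll compare stains side by side and check my first scans against histology.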